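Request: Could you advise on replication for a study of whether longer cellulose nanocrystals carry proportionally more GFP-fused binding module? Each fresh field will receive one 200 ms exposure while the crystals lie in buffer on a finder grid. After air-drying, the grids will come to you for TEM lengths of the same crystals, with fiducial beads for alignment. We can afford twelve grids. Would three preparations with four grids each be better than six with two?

Reply: Photobleaching is the first objection to most brightness comparisons, but one short, identical exposure per field leaves little room for it.

Both designs, however, depend on joining two measurements to one individual, located while immersed and sought again when dry. Evaporating liquid reshuffles whatever it contains and tends to leave it in piles. Because each particle takes its own route, reference markers cannot tell you where it started.

In your data, one crystal's brightness would be entered beside another's length, and many crystals would vanish into unmeasurable clumps. The slope would be pushed toward zero, suggesting that length hardly affects binding. Every replicate could agree on that mistaken answer.

Six preparations with two grids each is the stronger design, once the crystals are immobilized. A 1% gelatin deposit prevents the movement and clumping while retaining fluorescence and TEM visibility. For each preparation, blend labeled crystals at 0.002 mg/mL 1:1 by mass with 2% gelatin, hold for 15 minutes at 45 °C, and cool. Apply 5 µL for 2 minutes, blot, and take your exposures promptly. Send the grids dry, unwashed and unstained, and let us verify neighboring spot patterns on the first before you make the rest.

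Crystals can measure longer in gelatin, so treat the paired lengths as provisional. Give up one of the twelve grids for a negatively stained sample without gelatin, which we'll use to check those lengths and report absolute sizes.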